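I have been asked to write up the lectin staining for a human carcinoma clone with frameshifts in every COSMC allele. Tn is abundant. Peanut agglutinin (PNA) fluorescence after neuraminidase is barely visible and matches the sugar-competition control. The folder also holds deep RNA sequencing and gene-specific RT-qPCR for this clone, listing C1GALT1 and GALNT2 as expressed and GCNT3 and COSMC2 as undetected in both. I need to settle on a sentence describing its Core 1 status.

Could anything still be folding the synthase? I would hesitate over dim PNA staining in a knockout that expressed COSMC2, since that homolog apparently stands in for COSMC at low efficiency. Here, two assays of the edited clone itself find no COSMC2 transcript, so that route is closed and I have no second chaperone to delete. I will do the ordinary background subtraction at matched settings and present the controls alongside the clone. My sentence will be: "The knockout accumulated Tn, and Core 1 was undetectable by PNA staining."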